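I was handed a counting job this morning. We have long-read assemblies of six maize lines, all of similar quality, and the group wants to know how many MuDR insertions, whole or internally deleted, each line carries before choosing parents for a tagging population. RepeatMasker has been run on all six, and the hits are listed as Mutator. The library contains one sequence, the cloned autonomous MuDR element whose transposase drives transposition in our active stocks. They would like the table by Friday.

What could make this count misleading? RepeatMasker gives each hit whatever classification its library entry carries. That causes trouble when a consensus has been filed under a superfamily without a matching transposase, as with Mutator entries from vertebrates. Every copy then inherits the mistake. With such a library, I would align each family to the catalytic DDE domain before adding anything up.

Here, though, the only entry is cloned, active MuDR. It is the founding autonomous element of the superfamily, and its transposase is one of the references I would use to judge other candidates. Aligning it would tell me nothing new. The label is sound, so I can count in the ordinary way.

1. I will confirm that all six runs used the same settings, then apply one score and length filter throughout.
2. I will resolve overlapping hits and join fragments belonging to one insertion, using the RepeatMasker IDs, strand and positions along the element. This matters most, because an internally deleted copy can appear as two hits and be counted twice.
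3. I will sort the joined insertions into full-length copies, internally deleted copies and short remnants. Matches confined to the terminal inverted repeats get their own column, since other Mu elements share those ends.
4. I will record divergence from the cloned sequence, so that close copies can be told from older relatives.
5. I will view a few loci from each line in the genome browser to see that the joining behaved sensibly.
6. I will total each category by line and attach the coordinates.

The table will report these as Mutator insertions, with a sentence giving the library sequence and filters. Its caption will say that it covers sequences resembling MuDR, which is what the group asked for, and that a full-length copy may still be silenced. I can start on the existing output today.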